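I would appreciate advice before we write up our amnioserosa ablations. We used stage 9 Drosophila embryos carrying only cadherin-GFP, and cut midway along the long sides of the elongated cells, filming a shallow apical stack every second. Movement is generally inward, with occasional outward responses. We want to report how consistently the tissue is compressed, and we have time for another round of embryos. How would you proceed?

What catches my eye is that you aimed with cadherin alone. Nuclei in these narrow, overlapping cells often lie under adjacent junctions, and hitting them correlates with outward movement. Pooling your cuts could therefore understate compression. List the existing outward cases as unresolved, possibly artefacts.

Spend the next round on embryos that also carry histone-RFP. Gauge the damage zone with pilot shots, extend your stack through the nuclei just before firing, and keep that zone free of any nucleus. Repeat the stack afterwards and have hits scored blind. Since the link is only correlative, add deliberate shots over nuclei and report them separately.

Run particle image velocimetry on 3 µm projections from one second before and five seconds after cutting, using 3 µm interrogation and 6 µm search windows. Drop the smallest tenth of vectors. Count those within 90° of the direction to the cut as inward, and give speed and inward fraction per embryo.

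Include uncut and known tensed controls. Also look for bulging in live cross sections, because inward movement alone cannot exclude leakage or wound contraction.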